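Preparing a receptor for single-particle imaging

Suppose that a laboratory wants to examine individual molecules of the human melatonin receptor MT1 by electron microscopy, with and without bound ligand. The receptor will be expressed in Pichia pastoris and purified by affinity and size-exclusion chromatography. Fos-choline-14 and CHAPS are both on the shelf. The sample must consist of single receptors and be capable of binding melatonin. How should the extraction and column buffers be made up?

Use Fos-choline-14 with only 0.1% CHAPS. Neither detergent meets both requirements by itself. Fos-choline-14 produces MT1 monomers that fail to bind ligand, and CHAPS produces receptor that binds but is largely oligomeric.

The natural compromise is a blend dominated by the milder CHAPS, but this sacrifices the monomers. With CHAPS at 1% in the extraction and 0.5% on the columns, the receptor emerges as oligomers or aggregates. These particles look fairly uniform in the microscope, so an even field is not sufficient evidence of single receptors. At 0.1%, far below its critical micelle concentration, CHAPS preserves binding and leaves the receptor monomeric.

Begin by diluting the membranes to 2 mg/mL protein and solubilizing them in 0.25% Fos-choline-14 and 0.1% CHAPS. Include cholesteryl hemisuccinate at approximately one tenth of the total detergent weight, both here and in all later buffers. Clear the extract by centrifugation, and carry out the affinity and size-exclusion steps in 0.1% of each detergent.

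Collect the monomer peak and assay it for ligand binding. Expect roughly one molecule in ten to register in a filtration assay, and base quantitative work on the measured sites instead of total protein. On the grids, check the dimensions of the particles as well as their uniformity. If the blend needs adjustment, a reasonable first move is to fix the Fos-choline-14 and look for the least CHAPS that maintains binding.

The same outcome is not assured with a different protein or host. In that case, try this blend first on a portion of one membrane batch, beside CHAPS-free and CHAPS-rich portions. Keep the one yielding the most active monomer, or turn to other detergents if none yields any. For MT1 from Pichia, proceed with 0.1% CHAPS and prepare grids from the monomer fraction once its binding is confirmed.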